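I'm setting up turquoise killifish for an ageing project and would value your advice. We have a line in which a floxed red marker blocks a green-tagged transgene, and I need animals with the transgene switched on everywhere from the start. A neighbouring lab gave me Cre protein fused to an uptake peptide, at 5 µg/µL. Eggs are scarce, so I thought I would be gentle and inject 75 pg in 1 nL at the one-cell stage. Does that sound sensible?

Start at 1 ng of TAT-Cre per egg, about thirteen times what you propose. Mix one part stock with four parts ultrapure water on ice on the day, and place 1 nL inside the cell. The uptake peptide will not make up for leaving the drop under the chorion.

Your gentle dose would probably waste every egg. It resembles an mRNA dose, but an embryo keeps making enzyme from mRNA, while your injection is all the protein it will ever get. Zebrafish need roughly a nanogram for about two thirds of carriers to be healthy and switched throughout. Half that leaves most of them patchy, and serious losses come at around 10 ng.

Those amounts are unconfirmed in killifish and with your preparation. As eggs allow, compare 0.5, 1, 2 and 5 ng alongside uninjected and mock-injected siblings. If you can afford only two doses, use 1 and 2 ng. Once fluorescence is clear throughout the body, count the healthy carriers with uniform green and no red, and adopt the dose that gives the most per egg injected.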